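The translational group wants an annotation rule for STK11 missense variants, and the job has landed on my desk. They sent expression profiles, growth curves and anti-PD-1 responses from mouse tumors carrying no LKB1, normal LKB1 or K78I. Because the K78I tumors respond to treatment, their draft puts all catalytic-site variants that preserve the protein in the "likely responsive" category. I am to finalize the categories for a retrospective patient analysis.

This rule makes K78I stand for every variant that loses catalysis, and it is a poor representative. Although widely called kinase-dead, it seems to retain around 10% activity. That can leave growth unchecked yet sustain near-normal gene expression and sensitivity to PD-1 blockade. A fully inactive protein such as D194A gives a knockout-like expression profile. Pooling the two kinds could put functionally null tumors in the responsive category and blur any patient association.

What I need is a way to distinguish partial loss from complete loss.

1. I will request a reference panel of empty vector, wild type, K78I and D194A, with the patient variants alongside and LKB1 protein levels matched. D194A matters most, since it shows what the protein does without catalysis.

2. I will ask for substrate phosphorylation above the vector background, using phospho-AMPK or phospho-SIK. Wild-type lysate titrated into null lysate must remain detectable below one tenth, or weak variants will be misfiled as dead.

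3. I will give each variant separate growth, expression and response scores, each calculated as (variant − vector)/(wild type − vector). Expression will use log values for genes that wild type clearly shifts. Because these outputs can saturate, activity gets its own column.

4. I will let the references determine the rule. An outcome restored by K78I but not D194A probably needs little activity, and one restored by neither probably needs more. Only restoration by both would support the draft's assumption that protein alone suffices.

5. For variants that fail, I will request localization and partner-binding checks to detect structural damage. Bypassing the knockout with a constitutively active substrate would add support for catalysis.

My provisional categories are normal, hypomorphic, inactive and untested. None gets a response label yet. The activity thresholds have not been titrated, D194A's treatment response needs direct testing, and mouse results alone cannot establish patient benefit.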